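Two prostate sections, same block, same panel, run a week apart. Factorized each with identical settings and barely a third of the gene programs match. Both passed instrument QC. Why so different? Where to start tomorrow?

My best bet is that the factorization is unstable. Separate fits can split, merge and reorder programs even on nearly identical data, especially with sparse counts or too many components. Next come differences in tissue content, since glands and small tumor foci change between levels, and then a real loss of sensitivity from section storage or processing, which instrument QC can miss.

I would work in this order tomorrow.

1. Check the matching. Pair programs by correlation of their gene loadings, ignoring component order and, for ICA or PCA, sign. Look for one program that has become two.

2. Compare raw counts over equivalent tissue. Plot log counts per gene against each other, expecting a correlation of roughly 0.95 or better for nearby sections. Also compare transcripts per area and negative control rates, because correlation hides a uniform drop.

3. Refit one section with five to ten seeds, then on two random halves of its transcripts. If it matches itself as poorly as it matches the other section, instability is enough to explain your result.

4. If it is unstable, or many programs contain just one gene, reduce to about 10 to 20 components. For binned data, also double the bin width or smooth before fitting. Consensus NMF is a good fallback.

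5. If each fit is stable, compare the images and transcript density maps. Mask folds, detached areas and lumens, then refit on shared regions. Unmatched programs confined to a tumor focus or lymphoid aggregate may be real.

6. If one section has lower counts throughout, downsample the better one to match and refit. If that reproduces the disagreement, review slide storage, pretreatment and reagent lots.

For the actual comparison, fit one model to both sections and score each with the same loadings. Luminal, basal and smooth muscle programs should then follow the histology in both. I would only run another section if the raw data show substantial damage or signal loss.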